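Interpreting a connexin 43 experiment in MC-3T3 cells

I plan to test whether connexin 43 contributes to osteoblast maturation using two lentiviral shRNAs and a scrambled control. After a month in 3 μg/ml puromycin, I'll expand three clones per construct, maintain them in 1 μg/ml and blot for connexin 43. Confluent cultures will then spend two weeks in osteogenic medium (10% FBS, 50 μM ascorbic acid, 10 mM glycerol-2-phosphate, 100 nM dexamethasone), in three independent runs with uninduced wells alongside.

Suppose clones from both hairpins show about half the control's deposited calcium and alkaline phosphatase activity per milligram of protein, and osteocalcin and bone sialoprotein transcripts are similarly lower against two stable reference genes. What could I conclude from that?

If this conclusion turned out wrong despite a good blot and well-behaved controls, where would I look? My first thought is that the hairpins made the cells sick, since a scrambled sequence can't reveal sequence-specific toxicity. But simple cell loss wouldn't halve alkaline phosphatase per milligram of protein, or halve two transcripts against stable references. I would need both hairpins to cause a similar sublethal injury in clones that survived a month of selection, expanded and reached confluence. Acute transduction stress is long past by then, and the control shares the vector and puromycin exposure. Unless the knockdown layers visibly thin or detach during induction, that seems unlikely.

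Working further back, I reach the cloning step. MC-3T3 subclones differ in their ability to mineralise, easily by twofold, and neither the blot nor the uninduced wells would reveal that I had picked a naturally poor one. Repeating the induction would just reproduce the difference. With one clone per construct, this would be serious. Here, chance would have to put poor differentiators in both hairpin groups and good ones in the control. If all six knockdown clones fall below all three controls, that ordering has a probability of 1 in 84 under random picking. I would look at the clones individually to check that one exceptional control isn't driving the average, but a consistent pattern is hard to blame on cloning.

So, with knockdown confirmed on the blot, I would conclude that connexin 43 contributes to osteoblast maturation and is needed for full marker expression and mineral deposition in MC-3T3 cells under these conditions. Reducing it roughly halves the response at two weeks. The experiment doesn't distinguish delayed maturation from a lasting deficit, or say whether gap junctions, hemichannels or channel-independent signalling are responsible, but it does answer the question I set.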